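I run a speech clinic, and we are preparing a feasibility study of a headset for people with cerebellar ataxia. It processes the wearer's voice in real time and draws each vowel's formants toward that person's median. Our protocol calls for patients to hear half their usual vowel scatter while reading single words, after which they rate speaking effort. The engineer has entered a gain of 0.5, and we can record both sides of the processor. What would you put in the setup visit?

Start each patient at gain 0, and raise it only if the recorded output retains clearly less than half their deviation. Imperfect formant estimates and filters add scatter of their own, so 0.5 will probably deliver too little reduction. Zero itself may leave about half, although that rough guide comes from one implementation and is not established for ataxia.

1. Record baseline words, followed by input and output at gains 0 and 1.
2. Measure formants with an offline tracker independent of the headset, averaging across 40–60% of each vowel in both signals.
3. Using the patient's offline baseline median for that vowel and window, find c = 1200 × log2(F / median) and D = sqrt(c1² + c2²).
4. Divide mean output D by mean input D. Your target is 0.5, and gain 1 should give about 1.
5. Review the tracks for errors and steady offsets, and measure again after any adjustment.

Define a ratio of 1 or more under attenuation as a failed manipulation beforehand. Report every patient's ratio, and interpret effort ratings against it.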